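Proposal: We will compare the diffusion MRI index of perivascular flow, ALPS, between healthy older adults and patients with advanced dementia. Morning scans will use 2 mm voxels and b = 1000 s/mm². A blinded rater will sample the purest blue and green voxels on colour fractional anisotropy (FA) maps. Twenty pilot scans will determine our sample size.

Review: The calculation rests on a derived score that has more than one input. When groups differ in an incidental input, the score separates them regardless of the property under study. Estimates of how strongly neural activity propagates, for example, can differ between animals merely because fewer neurons were imaged in some.

ALPS credits left–right diffusion to perivascular spaces, but left–right nerve fibres supply it too. Their contribution tends to be larger in healthy older brains than in advanced degeneration, so your pilot could exaggerate the deficit while also adding anatomical scatter. Both numbers in the power calculation would be wrong.

Crossing fibres inflate ALPS even in pure blue or green voxels with normal FA. Please black out the colour map wherever the middle tensor eigenvalue divided by the smallest, λ2/λ3, exceeds 1.8. Confirm on the pilot scans that this darkens known crossings and spares coherent tracts, then fix the threshold. Place 2 × 2 voxel regions clear of the darkness, and calculate the sample size from those values.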